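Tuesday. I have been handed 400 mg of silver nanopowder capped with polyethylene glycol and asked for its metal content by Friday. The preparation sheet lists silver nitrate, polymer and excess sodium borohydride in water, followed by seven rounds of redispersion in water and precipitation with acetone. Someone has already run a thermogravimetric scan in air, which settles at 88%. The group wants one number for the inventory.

Before copying that number, I need to account for the reducing agent. It will have become sodium borate, which is poorly soluble once plenty of acetone is present. Seven rounds could simply have dissolved it and dropped it back into the pellet seven times. The furnace would remove its water and leave the rest, so all I know is that silver is at most 88%.

Could the gap matter? Hydrated borate can amount to something like a fifth of the crystalline matter. That size is poorly established, so I have to measure this batch.

My priority is to dissolve a weighed sample in nitric acid and determine silver by plasma emission spectroscopy. Silver mass divided by sample mass will be the inventory figure. If it matches 88%, the residue was probably all metal. If it falls short, I will request boron and sodium analysis.

Should the group want the salt gone, I will dialyze against plain water, dry the product and repeat the assay.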